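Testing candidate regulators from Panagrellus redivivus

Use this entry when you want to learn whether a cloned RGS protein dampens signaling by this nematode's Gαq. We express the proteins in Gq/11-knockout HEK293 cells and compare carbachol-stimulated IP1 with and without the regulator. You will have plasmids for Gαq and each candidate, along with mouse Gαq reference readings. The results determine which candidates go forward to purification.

1. Cotransfect 3 µg Gαq, 2 µg RIC-8A and 0.6 µg M3 per 10 cm dish from the outset. Nematode Gαq can remain silent with either addition alone, even where mouse Gαq responds unaided.
2. Compare both additions, each and neither against matched Gαq-free controls. Evidence is narrow and other labs' results are mixed, so check your protein.
3. Add regulators only after baseline-subtracted IP1 rises with carbachol dose and exceeds controls across three independent transfections. Without that response, even an effective regulator will appear to do nothing.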